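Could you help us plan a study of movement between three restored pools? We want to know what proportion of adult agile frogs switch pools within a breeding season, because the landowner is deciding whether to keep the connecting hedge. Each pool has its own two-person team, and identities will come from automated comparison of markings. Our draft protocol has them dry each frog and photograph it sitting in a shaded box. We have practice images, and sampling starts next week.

Change the photography first, because every detected move depends on matching pictures from different teams. Skin relief throws shadows even on dry, shaded frogs, and sitting conceals leg markings. If lighting and pose differ between pools, movers may be logged as newcomers, making the pools seem isolated.

1. Give all teams identical plain containers, filled just above frog height with clean, amphibian-safe water. Submersion suppresses the shadows and reflections.
2. Train everyone in one hold. After rinsing the frog, the handler takes its ankles and lowers it briefly underwater, back upwards. The legs are drawn softly backwards, short of straight and without twisting, leaving their pattern exposed.
3. Have the partner photograph the complete animal square on through still water, using an umbrella and no flash.
4. Validate early, since the method rests on indoor work with essentially one camera. Have different teams photograph the same known frogs, then search a realistically large catalogue. Calculate the fraction of true matches falling outside the top 1, 10 and 20, and set your visual review depth accordingly.
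5. Divide the number of frogs confirmed at multiple pools by the number caught more than once. Report this as observed switching, since some moves will go unseen.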